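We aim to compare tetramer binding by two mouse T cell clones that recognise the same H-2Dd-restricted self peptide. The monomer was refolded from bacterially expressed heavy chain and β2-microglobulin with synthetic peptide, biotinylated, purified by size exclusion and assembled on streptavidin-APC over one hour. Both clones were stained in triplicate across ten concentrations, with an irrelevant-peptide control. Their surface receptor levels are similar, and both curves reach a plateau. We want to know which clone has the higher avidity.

The titrations will be analysed directly by standard curve fitting. A one-hour preparation would be a concern if peptide had been added to empty H-2Dd held by TAPBPR. That chaperone leaves slowly, persists through washing and raises the EC50, which is why such reagents need overnight loading and a gel check. Our monomer was folded around its peptide and never encountered TAPBPR. The hour was spent only on streptavidin assembly, so no further loading is needed.

1. We will gate on live, single CD8 cells and record median APC fluorescence.
2. We will subtract the irrelevant-peptide signal at each concentration.
3. We will fit a four-parameter logistic curve against log concentration for each replicate and inspect the residuals.
4. We will compare log EC50 values between clones and report the EC50 ratio with its 95% confidence interval.

The clone with the lower EC50 will be described as having higher avidity for this tetramer. If the interval includes one, we will report that the data do not resolve a difference.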